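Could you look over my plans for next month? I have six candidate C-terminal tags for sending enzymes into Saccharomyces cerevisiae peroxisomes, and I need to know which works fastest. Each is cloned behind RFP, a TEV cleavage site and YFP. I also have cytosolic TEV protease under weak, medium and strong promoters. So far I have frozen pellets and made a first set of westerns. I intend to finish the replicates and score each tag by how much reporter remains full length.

Score the tags by where RFP ends up. Counting full-length reporter assumes that cutting stops at import, but peroxisomes accept folded proteins with their partners, so TEV can probably ride in and continue working. That can erase a tenfold difference on a blot, however well you quench the lysate. Location preserves the order of events, since RFP released before import stays cytosolic and RFP released afterward stays peroxisomal.

1. Pair every tag with each promoter. Fuse the protease to CFP so that you can confirm matched expression.
2. Include controls. RFP should be punctate without protease, and a cytosolic pool there signals incomplete or saturated import. It should be diffuse without a tag or without the import receptor.
3. Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C.
4. Image live cells on a confocal with a 100× objective, keeping settings identical and pixels unsaturated.
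5. Outline peroxisomes using YFP, which retains the tag. Subtract background, then calculate B as mean peroxisomal RFP divided by mean cytosolic RFP.
6. Convert brightness to the fraction imported before cleavage with f = Bv/(Bv + 1 − v). The peroxisomal share of cell volume, v, is about 0.0085. This weighting matters because spots fifty times brighter than the cytosol hold only about 30% of the RFP.
7. Rank by f at one protease level that leaves measurable RFP in both compartments. Higher means faster, and fast tags may need your strongest promoter.

The fractions are approximate because peroxisomes are near the diffraction limit and the formula counts everything else as cytosol. A shared v does not affect the ranking. If peroxisome abundance differs, re-estimate v as mean peroxisome volume times number per unit cell volume.

Your westerns can confirm protease activity. Protease entry remains an inference, so check your leading tags independently, for example by receptor affinity.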